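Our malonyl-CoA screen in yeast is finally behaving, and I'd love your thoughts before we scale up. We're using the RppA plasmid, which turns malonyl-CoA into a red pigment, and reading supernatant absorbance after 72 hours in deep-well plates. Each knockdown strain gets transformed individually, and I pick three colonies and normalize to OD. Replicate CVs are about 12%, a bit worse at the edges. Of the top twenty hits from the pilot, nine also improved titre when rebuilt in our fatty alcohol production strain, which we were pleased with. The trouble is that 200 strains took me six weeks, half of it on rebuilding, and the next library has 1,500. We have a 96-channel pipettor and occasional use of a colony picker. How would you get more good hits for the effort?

I'd keep the assay and cut the handling. Nine confirmed hits from twenty is a good return, and a 12% CV is adequate for finding strong effects. Your costs are individual transformations, triplicates and rebuilding.

Move to lithium acetate transformation in 96-well plates with the pipettor, select in liquid or as spots on agar, and carry forward the mixed transformants from each well. That removes picking and averages out colony variation. If your markers and mating types allow it, mating in the reporter is also quick, but recovering haploids adds setup that mainly pays off over repeated screens.

Screen all 1,500 once, which is about 18 plates with eight controls each. Scatter parental controls and a couple of your confirmed hits across edge and inner wells, use breathable seals and a humidified shaker, and score against the plate median with a position correction. Look at raw pigment alongside OD, since poor growers can top the ratio. Then retest the best 100 to 150 in triplicate in new positions, using the picker at this stage. Single measurements will miss some modest hits, so run a second copy if shaker space allows.

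For rebuilding, make the knockdown portable if you can. With CRISPRi, put the repressor into the production strain once, then transform the best 40 or so guide plasmids in one plate and measure titre directly. If the knockdowns are genomic, use one standard editing protocol in plate format. Either way, reserve clone purification and full verification for the winners.

Before scaling, run one plate of pilot strains through the new workflow, including all twenty rebuilt hits, and check that the nine good ones still stand out. Also compare those with the eleven that failed. If poor growth or low raw pigment distinguishes them, you have a free filter. Finally, spread your rebuilds across pathways, since hits with different mechanisms are the best candidates to combine.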